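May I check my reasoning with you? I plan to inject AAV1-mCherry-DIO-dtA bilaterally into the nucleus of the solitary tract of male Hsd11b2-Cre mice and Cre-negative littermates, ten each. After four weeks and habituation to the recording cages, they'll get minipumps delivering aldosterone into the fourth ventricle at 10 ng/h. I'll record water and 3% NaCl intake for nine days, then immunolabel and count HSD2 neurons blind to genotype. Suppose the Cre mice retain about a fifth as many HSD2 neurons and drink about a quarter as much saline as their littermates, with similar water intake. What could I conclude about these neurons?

What I notice first is that your vector will enter many cells in the nucleus, so specificity depends on Cre switching on dtA. Could you be killing neighbours that are the real drivers of salt intake? That would need either spread from dying cells or expression in the wrong ones. Spread is implausible, because dtA lacks the B fragment needed to enter another cell. Cre-independent leak should be low with an inverted construct, and your littermates receive the same virus, so they share that and any injection damage. Injecting adults also spares cells that expressed Hsd11b2 only during development, and adult expression there is very restricted. Preserved water intake fits a selective lesion too. I don't see collateral damage plausibly explaining a 75% reduction.

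So I would conclude that HSD2 neurons in this nucleus are required for most of the salt intake of male mice receiving hindbrain aldosterone, while water drinking is largely unaffected by their loss. The remaining saline intake could easily reflect the surviving fifth of the neurons or ordinary baseline sampling.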